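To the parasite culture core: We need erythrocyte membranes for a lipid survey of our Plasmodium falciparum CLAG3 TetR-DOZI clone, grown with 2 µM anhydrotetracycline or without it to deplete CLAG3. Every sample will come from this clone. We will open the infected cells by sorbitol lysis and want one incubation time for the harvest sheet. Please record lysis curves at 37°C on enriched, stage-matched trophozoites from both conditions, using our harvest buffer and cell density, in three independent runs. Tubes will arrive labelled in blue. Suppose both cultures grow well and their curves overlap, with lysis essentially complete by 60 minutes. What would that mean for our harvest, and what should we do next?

Sorbitol enters infected cells through the surface anion channel that CLAG3 helps to form, so we might expect depleted cells to lyse more slowly. Overlapping curves would not be absurd, though. Residual protein or other CLAG family members could sustain uptake, or depletion could be weaker than intended. Good growth would not separate these explanations, since rich medium is forgiving of reduced channel activity. We therefore could not read the overlap as a measure of knockdown, or as evidence that CLAG3 is dispensable.

Does that ambiguity reach the harvest sheet? Our worry there is that one condition might open incompletely, leaving us comparing membranes from a selected fraction of one culture with nearly all of the other. The curves test that directly, and whichever mechanism lets sorbitol in, the cells have opened. Another clone might behave differently, but every sample will come from this one.

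We should also ask whether the measurement could mislead us about the real preparation. Rings and uninfected cells resist sorbitol, but we are using enriched, stage-matched trophozoites. Temperature, buffer and cell density all affect lysis, but these are our harvest conditions. A shared endpoint could hide different rates, leaving one set of membranes sitting lysed for longer, but here the whole curves overlap. Three independent runs make a lucky agreement unlikely.

That leaves the choice of time. Stopping earlier would risk incomplete lysis, while going longer would recover almost nothing and give lipases more time at 37°C. An hour may allow some lipid turnover, but both conditions would have the same exposure.

We would take this as good evidence that one incubation time serves both conditions in this clone. We should enter 60 minutes at 37°C, in the tested buffer and at the tested cell density, for cultures with and without anhydrotetracycline, and proceed with the harvest.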